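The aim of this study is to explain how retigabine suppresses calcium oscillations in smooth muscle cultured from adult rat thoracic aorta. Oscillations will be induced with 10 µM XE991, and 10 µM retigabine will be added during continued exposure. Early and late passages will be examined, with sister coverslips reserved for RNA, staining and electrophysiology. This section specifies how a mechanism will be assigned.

No mechanism will be assigned until the extent of block has been measured. The chosen XE991 concentration leaves roughly half the current of Kv7.5-containing channels, enough for retigabine to raise it beyond its initial size. Kv7.4 is inhibited much more fully and recovers poorly. Neither vigorous oscillations nor their suppression can therefore establish an off-target action.

Subunit abundance will be determined at each passage by quantitative PCR. Immunostaining will corroborate expression, without quantitative comparison between antibodies. Kv7.1 will be excluded as a source of rescue because it is insensitive to retigabine.

Residual current will initially be predicted from u = 1/(1 + concentration/IC50), using 1–5 µM for Kv7.1 through Kv7.4 and 60 µM for Kv7.5. Measured inhibition will supersede this estimate, which can run high for Kv7.5. Reversal through Kv7 will be expected where u times the opener's fold enhancement at the relevant voltage approaches or exceeds one.

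The primary endpoint will be recovery under voltage clamp, defined as (Ir − Ix)/(Iv − Ix). Here Iv, Ix and Ir denote current in vehicle, blocker and the combination, and a value of one denotes full restoration. Transfected Kv7.4 will serve as the sensitive reference. Kv7.5 will be tested in parallel, coexpressed with Kv7.3 if its expression alone is inadequate.

Intact cells will then undergo paired voltage and calcium recording at increasing XE991 concentrations. Repolarization coinciding with the end of spiking, together with declining rescue at greater inhibition, will support a Kv7 mechanism. Suppression that persists after verified, near-complete block will prompt tests of calcium channels and other targets.

Reports from other groups do not all agree, and subunit composition varies among cultures, so the analyst must check early and late passages separately. Recovery in transfected channels at −20 mV will be treated as supporting evidence that cannot exclude additional effects in aortic cells.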